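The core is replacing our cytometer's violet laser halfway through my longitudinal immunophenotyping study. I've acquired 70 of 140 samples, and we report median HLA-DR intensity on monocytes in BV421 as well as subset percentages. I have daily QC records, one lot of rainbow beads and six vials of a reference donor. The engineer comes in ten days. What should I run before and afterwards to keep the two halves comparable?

Run a bridge with both beads and reference cells, since HLA-DR intensity is much more vulnerable than your percentages.

Beforehand, run the rainbow beads on three days at study settings and record peak medians in every channel as targets. Stain two reference vials on separate days, export your settings, and check the QC records for earlier violet drift.

Afterwards, have the core rerun its baseline, then adjust voltages to within about 5% of your targets. Check linearity and dim peak resolution, and redo compensation. Run two more vials with the same antibody lots and thaw timing, as monocyte HLA-DR changes with handling. Save two for later.

If a shift exceeds your replicate variation, normalise to the beads and confirm with the donor. Include laser period in the analysis, and if samples are frozen, run each participant's remaining visits together.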